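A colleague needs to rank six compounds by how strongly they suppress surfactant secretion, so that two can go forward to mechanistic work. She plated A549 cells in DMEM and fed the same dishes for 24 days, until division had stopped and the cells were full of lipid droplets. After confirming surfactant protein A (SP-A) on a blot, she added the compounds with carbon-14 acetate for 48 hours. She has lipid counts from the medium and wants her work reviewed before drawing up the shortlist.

The screen should be repeated with a day 7 harvest before anything is ranked. Secretion per unit protein is highest around then. By the fourth week, metabolism has slumped, phosphatidylglycerol synthesis has almost stopped, and a third or so of the cells may be dead or dying. Little secretion remains to suppress, and shed membrane lipid could mask a real inhibitor. Arrest, droplets and SP-A offer no reassurance, since all three accompany this decline.

She should seed about 3,000 cells per square centimetre in low-glucose DMEM with 10% serum and feed every two to four days. On day 5, she should add compounds or vehicle in serum-free medium containing 0.5 µCi/mL carbon-14 acetate, then collect medium and cells 48 hours later. Secretion is extracted lipid counts per millilitre, times medium volume, divided by cell protein. She can rank those values against vehicle, using annexin V and propidium iodide in unlabelled parallel wells to flag lethal treatments.

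The exact peak is loosely established, so comparing days 4, 7 and 10 first is worthwhile.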